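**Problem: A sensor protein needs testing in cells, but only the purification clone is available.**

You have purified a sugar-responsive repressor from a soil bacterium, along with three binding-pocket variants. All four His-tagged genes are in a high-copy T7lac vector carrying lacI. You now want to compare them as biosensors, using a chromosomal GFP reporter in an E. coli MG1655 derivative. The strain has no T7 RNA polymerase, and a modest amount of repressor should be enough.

**Remedy:** Try the existing plasmids with low-micromolar IPTG before cloning anything. A high-copy T7lac vector can give modest, adjustable expression without T7 polymerase, possibly because host polymerase transcribes through the LacI-controlled operator. Assuming that it will be silent, or leak at a fixed rate, can cost a week of needless subcloning.

1. Transform each plasmid, and the empty vector, into the reporter strain. The host should have no copy of the regulator gene. If you switch to a β-galactosidase readout, it must also lack functional native lacZ, which IPTG would induce.
2. Grow cultures with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. The closely spaced low doses matter most, since jumping to a purification dose can skip the useful range.
3. Harvest at one density, such as OD600 0.6.
4. Immunoblot every construct and normalize to total protein. Successful purification from a DE3 host does not guarantee expression here, especially with changes near the start of the gene.
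5. Choose a dose for each construct that gives matching protein levels. Otherwise, a scarce variant may look like a poor repressor. If matching fails, compare only variants of similar abundance.
6. Measure GFP with and without sugar at those doses. Include the empty vector at every dose to reveal effects of IPTG itself. This is also your repressor-free control, because uninduced cells may already contain the protein.

**If this does not work:** Subclone under a host-recognized promoter when the protein is undetectable or does not respond to IPTG. Use a tightly regulated low-copy or chromosomal construct if the sensor needs very little repressor or a true off state for its expression.

The evidence for this approach is limited to one regulator, backbone and host background. Let your own blot set the doses, and do not assume that every cell contains the same amount.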